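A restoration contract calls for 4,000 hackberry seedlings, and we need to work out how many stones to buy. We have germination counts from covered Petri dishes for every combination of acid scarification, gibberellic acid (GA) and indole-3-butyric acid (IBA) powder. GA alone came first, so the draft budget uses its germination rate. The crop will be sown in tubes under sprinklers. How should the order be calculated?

The budgeted rate comes from dishes that never drain, but the tubes will be flushed regularly.

Sowing N stones yields Np seedlings on average, so N = 4,000/p, where p is live seedlings per stone sown in tubes. Substituting the dish rate assumes that treatments act alike in both places.

Consider how each count arises. A dish holds GA against the stone, while irrigation may remove it before enough crosses an intact endocarp. Scarification could therefore matter only in tubes. Likewise, IBA powder may encourage mold only on constantly wet paper. These mechanisms are untested, and evidence for reversals is narrow, but if rankings change, no common discount can correct the dish rates.

So measure p directly:

1. Prepare about 70 stones each for no treatment, each single treatment, acid plus GA, and all three.
2. Apply the assigned steps in order: scarify for a time calibrated to hackberry, neutralize, wash, dry, soak in GA, dry, and dust with IBA.
3. Sow under production sprinklers and count for at least two months.

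Divide 4,000 by the best tube treatment's proportion, using its lower binomial confidence limit for a margin.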